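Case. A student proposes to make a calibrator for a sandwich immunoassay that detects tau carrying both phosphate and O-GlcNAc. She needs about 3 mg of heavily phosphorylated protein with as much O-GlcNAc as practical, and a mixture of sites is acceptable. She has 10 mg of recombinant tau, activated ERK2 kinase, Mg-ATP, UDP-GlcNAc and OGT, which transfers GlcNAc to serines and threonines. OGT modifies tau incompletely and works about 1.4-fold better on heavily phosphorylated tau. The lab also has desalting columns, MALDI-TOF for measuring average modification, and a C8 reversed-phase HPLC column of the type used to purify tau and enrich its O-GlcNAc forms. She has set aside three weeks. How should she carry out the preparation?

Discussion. The sandwich signal will come only from molecules bearing both modifications. With phosphorylation heavy, what matters is the fraction of the final 3 mg that carries sugar, and that depends on purification as well as on OGT.

My first inclination is to use ERK2 first, collect the 1.4-fold advantage and enrich at the end. But that requires the column to recognize a small neutral sugar on a very large protein. The retention shift is probably slight even with uniform tau. ERK2 is known to generate many phosphorylation states, each with somewhat different retention, and their spread could bury that shift. A column that enriches glycosylated tau may therefore fail to enrich glycosylated phospho-tau. Average masses would also become ambiguous across fractions, since five phosphates weigh almost the same as two GlcNAc residues.

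Which advantage is worth more? If, for illustration, OGT modifies a quarter of plain tau, phosphorylation first gives about 35%. Starting with 10 mg of plain tau instead gives 2.5 mg of glycosylated protein, and capturing 2 mg of that in a 4 mg pool gives 50%. She has enough spare protein for even imperfect enrichment to win.

Could the sugar then obstruct ERK2? It may block individual sites, but sparse glycosylation should leave most of the kinase's many targets available, and she accepts a mixture. Could it be lost during phosphorylation? The purified system contains no enzyme to remove it. Neither objection outweighs the risk of losing the separation, so I am fairly confident in putting OGT first, although the size of the gain is uncertain.

In the first week she should treat all the tau with OGT and UDP-GlcNAc. In the second she should run a shallow C8 gradient, measure narrow fractions by MALDI-TOF and pool the richest 4 mg or so. In the third she should dry and redissolve that pool, phosphorylate it with ERK2 and Mg-ATP until the mass plateaus, heat and spin out the kinase, and desalt the soluble tau to recover about 3 mg.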